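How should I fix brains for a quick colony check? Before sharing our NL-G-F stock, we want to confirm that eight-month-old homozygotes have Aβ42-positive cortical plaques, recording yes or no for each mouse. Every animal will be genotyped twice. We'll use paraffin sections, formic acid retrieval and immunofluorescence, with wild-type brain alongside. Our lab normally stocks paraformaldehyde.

Best answer: A breeding mix-up is the usual fear, and repeat genotyping takes care of it. Your protocol does put a fixed deposit through a strong solvent, and whatever the fixative holds poorly may then spread or disappear. In APP knock-in mice, paraformaldehyde followed by formic acid can blur plaques and leave Aβ38 smeared or undetectable, perhaps for that reason. People studying plaque shape therefore use Bouin's or Davidson's fluid.

The blurring may well occur in your sections, but to mislead you it would have to turn a positive mouse negative. Aβ42 staining changes little with fixative, and you record neither outlines nor Aβ38.

So use your normal 4% paraformaldehyde. Perfuse with PBS, fix for a day, embed, and cut at about 6 µm. Treat dewaxed sections with 98% formic acid for four minutes, stain for Aβ42, and score each mouse against the wild-type section.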